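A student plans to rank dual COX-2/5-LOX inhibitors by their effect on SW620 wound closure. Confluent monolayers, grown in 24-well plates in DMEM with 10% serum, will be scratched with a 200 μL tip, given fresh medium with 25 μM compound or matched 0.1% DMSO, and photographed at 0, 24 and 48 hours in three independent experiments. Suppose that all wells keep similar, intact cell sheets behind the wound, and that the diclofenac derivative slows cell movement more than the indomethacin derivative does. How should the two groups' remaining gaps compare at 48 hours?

The wells given the diclofenac derivative should have the wider remaining gap at 48 hours, and so the lower percentage closure.

Cells at the wound edge that move more slowly cover less of the cleared area in the same time. SW620 cells close scratches slowly, so both gaps are likely to be still open and measurable at the final photograph. Expressing each gap relative to its own area at time zero allows for differences in scratch width.

Cell division also contributes to closure over two days in 10% serum. To reverse the order, however, the indomethacin derivative would have to suppress growth or kill cells considerably more than the diclofenac derivative does. The similar, intact sheets behind the wounds give no sign of such a difference, and both groups share the same serum and solvent.

If both compounds slow movement, the gaps should therefore be widest with the diclofenac derivative, intermediate with the indomethacin derivative and narrowest with DMSO.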